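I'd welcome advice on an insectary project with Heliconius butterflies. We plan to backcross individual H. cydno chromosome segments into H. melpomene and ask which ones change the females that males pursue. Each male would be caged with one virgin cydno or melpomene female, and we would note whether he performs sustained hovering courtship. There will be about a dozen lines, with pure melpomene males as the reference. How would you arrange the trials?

The standard approach is to look for lines that start courting the donor species, but it misses any line whose preference moves without overcoming rejection of those females. That happens in Drosophila hybrids carrying a simulans X and a piece of the melanogaster X, where F1 females can reveal the hidden shift. For butterflies, treat it as a possibility to check before filling the cages.

Begin by rearing F1 females from the cydno stock that will supply your pure females. On the same days, present cydno, F1 and melpomene females singly to segment-free males and males from a few lines.

If cydno females attract appreciable courtship, carry on with your two pure species. If both cydno and F1 females are ignored, you cannot yet decide, since none of those lines may be shifted, so bring in more. If cydno females are almost always ignored while F1 females are sometimes courted, adopt F1 and melpomene females as the targets.

In that case, next establish that this pairing reflects the species difference. Males carrying the entire cydno chromosome under study should court F1 females more often than melpomene females, and segment-free males should show the opposite order. Plan to breed those whole-chromosome males alongside your lines.

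Then test every line with both targets. For each target, divide the number of males courting by the number tested, and compare the two fractions within the line. A candidate should favor F1 females after correction for your dozen tests. Merely courting melpomene females less than the reference males do could reflect a generally less active line.

Finally, remember that backcross lines can differ elsewhere in the genome, so a reversal initially belongs to the line. Retest the region with independently derived, overlapping segments. Leave it unresolved if those males court too rarely for a clear answer, and report it as a preference region when they reproduce the reversal.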